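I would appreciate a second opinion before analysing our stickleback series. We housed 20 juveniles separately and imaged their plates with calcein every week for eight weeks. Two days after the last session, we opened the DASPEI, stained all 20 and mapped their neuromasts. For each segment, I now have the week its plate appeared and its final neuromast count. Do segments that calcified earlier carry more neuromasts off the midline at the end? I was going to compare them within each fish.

The natural first move is to match each segment's plate onset to its final neuromast count, and here that is right.

Trouble can arise in a series like this when the same fish gets DASPEI again and again, since labelling reportedly becomes undependable and missed organs resemble developmental change. That evidence is informal and inconsistent between labs, so if you ever add repeat sessions, check them against stage-matched siblings receiving their first dose. Your fish met DASPEI only at the end. The dye you repeated was calcein, which works weekly over this span, so you need no separate cohort.

Go ahead as planned:

1. Take onset as the first week with any calcified sliver.
2. Define the midline from the plate ridge or neighbouring neuromasts, and count the organs off it.
3. Plot those counts against onset within each fish.
4. Summarise across fish, allowing for position along the body, since segments from one animal are not independent.

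Report the result as an association with the final pattern. It cannot date the neuromasts' appearance or show that plates caused it.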